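**Sequencing core: planning your harvest**

A fly geneticist would reasonably trust a classic null allele to make no protein. One for the receptor Draper makes some, probably enough to explain why neurons are still pruned, since a true null disrupts pruning. Experiments planned around a label inherit whatever that label gets wrong.

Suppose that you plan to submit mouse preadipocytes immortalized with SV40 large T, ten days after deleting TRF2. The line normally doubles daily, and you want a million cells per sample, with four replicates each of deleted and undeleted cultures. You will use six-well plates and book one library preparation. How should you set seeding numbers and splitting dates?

Calculating from normal growth assumes that an inhibited checkpoint stays silent under continuous provocation. Whatever activity survives inhibition may then be enough to act. Your line's reputation for lacking p53 resembles the fly allele's label, so projected yields may be far too high, and slower growth might be mistaken for poor handling.

Large T mouse fibroblasts are not p53-null. Sustained uncapping induces p53 targets, probably because restraint is incomplete, and they stop proliferating. Suspect this in preadipocytes, and run a ten-day pilot before booking. Count cells, measure Cdkn1a, Mdm2 and Gdf15 against undeleted controls, and use a colony assay to detect escapers that could dilute the signal. Then seed each group from its own measured yield, splitting only as needed.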